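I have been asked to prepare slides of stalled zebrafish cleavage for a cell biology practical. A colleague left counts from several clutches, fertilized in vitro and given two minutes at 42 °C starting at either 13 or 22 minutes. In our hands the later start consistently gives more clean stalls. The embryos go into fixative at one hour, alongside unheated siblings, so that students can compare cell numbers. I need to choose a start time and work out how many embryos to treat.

My inclination is to take the time with the most stalls. Is there any reason to distrust that count here?

It would mislead me if I had to raise these embryos. Many that stall neatly are abnormal or dead by the next day, and their prospects depend on the stage that was heated. For living fish I would begin near 18 minutes, when the pronuclei have just fused and mitosis has yet to start, and judge by later health.

But everything here is fixed at one hour. There is no later development to protect, and the stall itself is what the students need to see. My colleague has already measured exactly the outcome I want.

I will use 22 minutes, keeping the same holding temperature and transfers. The number to treat is the number of specimens needed divided by our clean-stall fraction, plus some spares for mounting losses. I will pick embryos one division behind their siblings, discard any with ragged cleavage, and fix them as planned. No further timing series is needed.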